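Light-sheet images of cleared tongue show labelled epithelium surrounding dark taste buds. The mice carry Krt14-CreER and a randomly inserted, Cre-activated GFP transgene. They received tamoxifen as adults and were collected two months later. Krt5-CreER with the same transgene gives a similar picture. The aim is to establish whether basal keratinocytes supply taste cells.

**Possible cause:** Labelled progenitors without their expected progeny suggest reporter failure, which both drivers would share. In postnatal olfactory epithelium, CAG-CAT-EGFP can label neighbouring cells but miss receptor neurons under either P0-Cre or Wnt1-Cre, whereas P0-Cre with ROSA26-lacZ reveals a subset.

**Remedy:**

1. Most importantly, repeat one cross with a ROSA26-targeted reporter that uses a different promoter.
2. Activate each reporter with germline Cre, and divide labelled taste cells by all keratin 8-positive taste cells at the collection age. A value well below 100% makes dark buds uninformative.
3. Confirm adult recombination with a ubiquitous CreER on your tamoxifen schedule. The germline control cannot test this.
4. Antibody-stain both reporters in widely spaced sections, setting thresholds on identically treated Cre-negative tongue.
5. If they disagree, test sorted dark taste cells by genomic PCR. Recombination points to failed expression or detection, but its absence does not rule out Cre exposure.

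**Caution:** The olfactory evidence is mixed across laboratories and may not extend to tongue. Use these controls to find out before accepting a negative.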